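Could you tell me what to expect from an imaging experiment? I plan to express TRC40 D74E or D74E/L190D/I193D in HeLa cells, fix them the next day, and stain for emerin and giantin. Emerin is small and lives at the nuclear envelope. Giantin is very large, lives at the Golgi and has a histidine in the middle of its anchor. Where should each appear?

You're asking a modified protein to represent no activity at all. When an intervention only partly removes an activity, the remainder can masquerade as a different phenomenon. People told to stop aiming in a reaching experiment probably still aim a little, for instance, and that gets scored as unconscious learning.

In your cells, continued trapping by the groove mutant could be scored as nonspecific Golgi damage, or as proof that the groove is irrelevant.

Expect both proteins to become diffuse with D74E. With the aspartates added, emerin should return to the nuclear envelope while giantin stays diffuse. These substitutions release ordinary clients but keep golgins with a central transmembrane histidine, possibly because the new negative patch suits them. Use digitonin washout to see whether the diffuse pool is cytosolic. Then, before calling giantin's binding groove-independent, test D74E/L190K/I193K by imaging and by pull-down normalised to bait. Release would suggest charge-sensitive groove binding, but I can't predict whether giantin will show it.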